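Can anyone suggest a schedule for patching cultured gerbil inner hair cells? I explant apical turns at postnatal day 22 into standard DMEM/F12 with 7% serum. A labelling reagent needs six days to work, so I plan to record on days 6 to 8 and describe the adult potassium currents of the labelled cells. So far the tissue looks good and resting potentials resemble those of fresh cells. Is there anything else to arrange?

Inner hair cells need resting transducer current to stay mature, and your medium's millimolar calcium suppresses most of it. They should remain recordable for eight days, but expect fast BK current to disappear around day 5 and the immature inward rectifier to return (roughly 100 pA by day 8), even with normal resting potentials. From the start, buffer free calcium to about 40 µM with roughly 2.2 mM HEDTA, verifying the concentration. This preserves more BK current. Evidence is limited, so compare against fresh tissue and unlabelled cultures of equal duration.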